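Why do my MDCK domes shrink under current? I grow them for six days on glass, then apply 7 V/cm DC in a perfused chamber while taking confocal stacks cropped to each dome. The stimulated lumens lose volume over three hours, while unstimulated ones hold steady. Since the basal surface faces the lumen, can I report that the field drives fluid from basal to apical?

**Best answer:** Not yet, because the sign may be misleading. The field also makes the surrounding sheet crawl (electrotaxis), which probably breaks the dome's rim seal. Expect your domes to inflate once that movement stops.

Titrate the PI3K inhibitor LY294002 on flat monolayers at 7 V/cm until velocity along the field is near zero. Start around 25 µM, since 50 µM can reverse migration. Remove silicone stencils, which absorb the drug, preincubate for an hour, and keep that concentration in the perfusate.

Run field and sham, each with and without inhibitor. Widen your crop so you can measure movement around every dome. Set a speed cutoff from sham motion, blind to volume, and apply it to all groups. Estimate transport only from domes below it, comparing baseline-normalized volumes with drug-treated shams. Report the others separately.

Transport appears to fill lumens whichever surface faces inward, although the dome evidence rests on one cell line and one drug. Check by plotting volume change against local speed. Shrinkage should turn into swelling as speed falls.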